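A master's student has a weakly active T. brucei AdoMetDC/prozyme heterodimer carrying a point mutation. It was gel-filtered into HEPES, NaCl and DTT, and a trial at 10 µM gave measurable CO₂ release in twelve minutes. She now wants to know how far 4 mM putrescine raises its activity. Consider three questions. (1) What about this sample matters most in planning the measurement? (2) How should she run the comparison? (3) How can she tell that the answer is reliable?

(1) The protein has been kept without putrescine. Activation seems to take considerable time even at millimolar levels, so twelve minutes of exposure could understate it.

(2) She should incubate capped portions with and without 4 mM putrescine for two hours at 37°C. She then adds prewarmed substrate without lowering the putrescine concentration, and divides the background-corrected treated rate by the untreated one.

(3) Support for two hours is thin, so she should test waits from zero to three hours. Stimulated activity should plateau. Basal activity reportedly stays constant, and any decline would exaggerate her ratio.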